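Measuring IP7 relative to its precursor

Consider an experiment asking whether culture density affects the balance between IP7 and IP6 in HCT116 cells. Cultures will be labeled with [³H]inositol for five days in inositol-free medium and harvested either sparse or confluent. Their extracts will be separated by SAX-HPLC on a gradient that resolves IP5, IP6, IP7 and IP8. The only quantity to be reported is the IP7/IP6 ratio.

A radioactivity profile arises because cells build labeled inositol into their inositol phosphates, which a rising salt gradient releases from the column roughly in order of charge. The counter registers tritium without identifying the molecule carrying it, so compounds that elute together are counted together.

This matters when the target is 5PP-IP4. In HCT116 cells, deleting IP6K1 and IP6K2 strongly reduces the peak at that position but leaves an unidentified remnant, while a nearby minor IP5 peak grows. Quantifying 5PP-IP4 therefore calls for separate integration and an IP6K-null comparison.

Both of those minor peaks, however, lie between the major IP5 and IP6, and neither enters the IP7/IP6 ratio. IP7 elutes after IP6 and becomes undetectable in the double knockout, so it has no comparable remnant to subtract. The ordinary procedure applies.

1. Label independent cultures at each density, keeping the medium, tracer concentration and labeling time the same.
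2. Extract the soluble inositol phosphates in cold acid and neutralize promptly, since pyrophosphates can hydrolyze in acid.
3. Run every extract on the same gradient, and locate IP6 and IP7 with standards.
4. Integrate both peaks with consistent boundaries, and subtract the counting background from each.
5. Divide net IP7 counts by net IP6 counts within each run. Both molecules contain one inositol ring, so no adjustment for phosphate number is needed. Normalizing to lipid counts is also unnecessary, because that factor would cancel.
6. Summarize the ratios and their variation at each density, treating each independent culture as one replicate.

Compare sparse and confluent cultures directly on these ratios, without adding a knockout correction.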